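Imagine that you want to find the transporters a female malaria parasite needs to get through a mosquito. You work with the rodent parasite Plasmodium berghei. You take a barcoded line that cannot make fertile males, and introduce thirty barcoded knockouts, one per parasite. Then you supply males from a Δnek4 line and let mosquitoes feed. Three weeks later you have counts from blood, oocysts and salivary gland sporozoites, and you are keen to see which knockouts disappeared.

Before you rank anything, look at the barcode that all your mutants share. Each began with exactly one background barcode and one target barcode, and meiosis passes them on equally. So divide background reads by background plus target reads, separately for each replicate and stage. You should get one half every time.

Why bother, when the background gene is known for its role in males? Because that reputation doesn't establish that losing it is harmless after fertilization. With Δmap2, expect blood replicates to sit tightly at one half, while oocysts and sporozoites come out lower and widely scattered. Faulty sporozoite development is suspected. Notice that killing whole oocysts wouldn't do this, since both barcodes would vanish together.

Your practical choice, then, is to start with Δhap2. That advice rests on little evidence, so pilot your cross all the way to the glands, and change donors if the share falls or scatters well beyond the blood values.

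Could you simply discard the background reads? That stops their decline from inflating every transporter's frequency, but any genetic interaction stays in your data.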